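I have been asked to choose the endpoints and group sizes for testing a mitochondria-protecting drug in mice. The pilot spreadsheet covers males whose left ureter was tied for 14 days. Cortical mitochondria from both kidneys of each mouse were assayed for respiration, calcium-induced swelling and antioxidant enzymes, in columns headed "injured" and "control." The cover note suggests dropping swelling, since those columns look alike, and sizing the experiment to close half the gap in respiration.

Both decisions depend on how far obstruction moves a kidney from normal, and I have no normal kidneys here. The right kidney spent two weeks doing extra filtration in an injured animal, and its mitochondria can be substantially impaired too. My spreadsheet gives me only this:

Left − right = (left − sham) − (right − sham).

If both sides swelled, I would be dropping a badly affected endpoint. Worse, a systemic drug could help both kidneys and leave the gap unchanged. For now, I can only write that no swelling difference was detected, and that absent and bilateral effects are indistinguishable.

I need a new pilot before I size anything.

1. I will run obstructed and sham-operated mice concurrently for 14 days, then process obstructed, contralateral and sham kidneys together at equal protein concentration.
2. I will estimate all three contrasts with confidence intervals, pairing kidneys within mice. The right kidney counts as normal only if its interval against sham excludes a difference that matters.
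3. I will repeat that judgment for each endpoint. Respiration needs both pyruvate plus malate and succinate plus rotenone, since the first can look normal while the second falls by about half. Antioxidant enzymes may rise on the right alone, imitating a loss on the left.
4. I will keep absolute absorbance at 520 nm beside the calcium response, (initial − final)/initial, because already swollen mitochondria may barely respond.
5. I will use EGTA and cyclosporin A to check whether low absorbance reflects permeability transition, since purity also affects scattering. I will compare recovery too, although equal recovery does not prove health.

The evidence for contralateral impairment is thin and comes from isolated cortical mitochondria of one mouse strain, so I will not borrow an effect size. Our own obstructed-versus-sham difference and its variability will set the endpoints and group sizes.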